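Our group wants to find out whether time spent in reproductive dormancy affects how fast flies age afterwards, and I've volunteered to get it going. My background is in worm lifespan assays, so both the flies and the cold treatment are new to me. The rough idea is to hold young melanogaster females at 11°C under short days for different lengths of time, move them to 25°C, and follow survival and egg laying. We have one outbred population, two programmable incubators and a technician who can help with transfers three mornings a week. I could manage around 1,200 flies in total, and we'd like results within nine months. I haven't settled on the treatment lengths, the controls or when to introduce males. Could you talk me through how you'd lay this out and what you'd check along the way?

I'd compare 0, 3, 6 and 9 weeks of dormancy, staggering entry so everyone starts at 25°C together, with newly eclosed females as controls. Allow 160 females per group in vials of ten, leaving 560 flies for a pilot, dissections, males and losses. Setup, cold treatment and survival should take about seven months.

Rear every batch at matched density. Chill virgins within six hours of eclosion, before yolk forms, using 10 hours of light daily. Change food fortnightly, watch for condensation and log shelf temperature. Record cold deaths, which could select for hardier survivors.

Weeks in the cold aren't all weeks of arrest. Many females make some yolk in the first fortnight, arrest tends to be deepest near three weeks, and around half may resume by six to nine. Populations differ, so pilot two, three and four weeks first, and dissect 20 females per group at warming.

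Two days after warming, add five young males per vial for 48 hours, then remove them, since continuous courtship shortens female life. Keep 25°C on a 12:12 cycle. Transfer and score deaths Monday, Wednesday and Friday without anaesthetic, censor escapees, and count 24-hour egg output weekly. Photographing the food lets you count later.

Compare mortality curves from the day of warming, treating vial as a random effect. Matching curves suggest ageing paused, an earlier rise suggests accumulated age, and a steeper rise suggests faster ageing afterwards. Read these alongside the dissections, since costs in the longer treatments could reflect resumed egg development. This design tests cold and dormancy together, so to probe the difference, swap the nine-week group for females matured before six weeks of chilling.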